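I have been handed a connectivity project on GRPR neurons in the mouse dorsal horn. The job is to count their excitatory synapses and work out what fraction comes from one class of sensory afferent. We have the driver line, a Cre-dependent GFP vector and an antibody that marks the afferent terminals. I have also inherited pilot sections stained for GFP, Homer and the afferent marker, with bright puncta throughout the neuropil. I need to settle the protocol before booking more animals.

My denominator is the weak point. Many excitatory synapses on GRPR neurons have barely detectable Homer, even beside brightly stained neighbours and despite normal Homer1 mRNA. Nobody knows why. The pilot sections would give me too low a total, and the fraction could be off in either direction. I need Cre-dependent PSD95-tagRFP alongside the fill.

1. I will co-inject about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl into lumbar cord, 400 µm lateral and 300 µm deep, at 30–40 nl/min.
2. If our driver is CreERT2, I will give tamoxifen four to five days later. Roughly 18 days after surgery, I will perfuse with 4% formaldehyde.
3. I will stain 60 µm sections for GFP and the afferent marker, leaving red for tagRFP and adding Homer to some.
4. I will collect 63×/1.4 stacks at 0.3–0.5 µm steps, ideally with Airyscan.
5. With the afferent channel hidden, I will mark tagRFP puncta in spines and shafts of dendrites expressing both constructs. Dendrites with Homer but no tagRFP probably missed that vector.
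6. In crowded fields, I will take one punctum per 3 µm grid square by a fixed rule, at least 100 per region, across several regions and sections per mouse. Per-cell totals will need sparser labelling and reconstruction.
7. I will reveal the afferents and divide apposed puncta by sampled puncta. If I sample only their termination band, I must say so or multiply by the share of the cells' puncta within it.

Most spines should contain tagRFP, and the proportion of tagged puncta lacking Homer will estimate what staining misses. The tag is not proven to reveal every synapse, and overexpression can alter synapse size and number. I will therefore confirm that puncta face glutamatergic boutons and compare spine density with fill-only controls.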